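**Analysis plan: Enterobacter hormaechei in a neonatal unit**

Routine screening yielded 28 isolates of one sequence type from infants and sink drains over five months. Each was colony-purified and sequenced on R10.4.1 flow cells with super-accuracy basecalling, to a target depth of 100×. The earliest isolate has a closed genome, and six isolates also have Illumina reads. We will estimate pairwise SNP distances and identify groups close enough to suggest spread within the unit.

**Calling.** Reads mapped to the closed genome will be analysed with PACU and with Clair3, using the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. Two callers are needed because the last option can discard true SNPs misclassified as heterozygous. Those missed in every carrier would escape any review confined to Clair3's output.

**Genotyping.** Each caller will have its own quality cutoff and an initial frequency threshold of 0.8. The union of passing sites will be recounted in all isolates, with N assigned where either strand lacks a clear majority for the same base. Disputed sites will be examined without the haploid option. Heterozygous calls will require PACU and read support, as unrestricted inclusion adds more errors than it removes. Uniquely mapped repeats at normal depth will remain.

**Verification.** We will compare alleles, Gubbins exclusions and trees between callers, leaving conflicting branches unresolved. Borderline groups will be reassessed with polished assemblies. Because pooling and rescue lack benchmarks, and neither mapping nor assembly is always superior, both routes will be checked against the six Illumina datasets.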